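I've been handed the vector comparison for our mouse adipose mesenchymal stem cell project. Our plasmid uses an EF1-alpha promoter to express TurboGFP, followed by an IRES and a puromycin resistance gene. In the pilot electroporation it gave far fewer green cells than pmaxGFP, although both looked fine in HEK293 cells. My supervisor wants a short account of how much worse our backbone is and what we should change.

A quick answer would charge the whole shortfall to our backbone, when some of it may belong to the fluorescent protein. TurboGFP is a nonaggregating relative of the kit's GFP, and swapping it into pmaxGFP is enough to reduce brightness and the percentage scored positive. Faint cells get counted with the negatives. The HEK293 result doesn't settle anything, since strong expression can lift either reporter over the gate.

First, and above all, I need the same reporter in both backbones. I'll move our insert into the kit plasmid with its translation start context intact.

Second, I'll take the entire bicistronic cassette, so that TurboGFP occupies the same position. A first gene gives roughly two-thirds of the expression of a gene on its own, and I don't want that counted against the backbone.

Third, I'll electroporate the stem cells with equimolar amounts of our plasmid (A), the new construct (B), and pmaxGFP (C). A nonfluorescent plasmid will set the gate. I'll repeat on separate days, because density, passaging and reagents can shift things about twofold.

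Fourth, I'll calculate each day's ratios for percent positive and intensity. A/B answers my supervisor's question. B/C gives the cost of the insert, which here includes the bicistronic arrangement. The pilot measured only the two multiplied together.

Fifth, I'll decide what to change. If A and B agree and C beats both, the insert is responsible. If B beats A, the promoter and intron are the first things to test.

Sixth, I'll look for positives running into the negative peak, which would make the percentage sensitive to brightness. Any claim about delivery will need something independent, such as plasmid qPCR on isolated nuclei.

The evidence for the reporter effect is narrow, and stable aggregates are only a possible explanation. My account will rely on the ratios from our own cells.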